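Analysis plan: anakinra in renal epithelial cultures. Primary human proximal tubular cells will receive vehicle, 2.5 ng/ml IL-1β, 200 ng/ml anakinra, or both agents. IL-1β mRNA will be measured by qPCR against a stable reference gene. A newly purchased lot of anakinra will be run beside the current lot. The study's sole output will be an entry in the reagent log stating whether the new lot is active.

Choice of readout. A marker transcript becomes misleading when its suppression is used to argue that another, unaffected gene does not depend on the ligand. In these cells and at these doses, IL-1β mRNA drops about tenfold while Fas remains almost fully induced. The log entry, however, concerns only the activity of a lot and makes no claim about any other gene. IL-1β mRNA is sufficient for that purpose.

Calculation. For each sample, ΔCt will be the IL-1β Ct minus the reference Ct. For each lot, ΔΔCt will be the mean ΔCt with both agents minus the mean ΔCt with IL-1β alone. The fraction of expression remaining is 2^(−ΔΔCt).

Run validity. IL-1β must clearly induce the marker over vehicle, the current lot must suppress that induction, and anakinra alone must leave the cells healthy. A run failing any of these conditions will be repeated.

Decision. If the new lot suppresses the marker well beyond the variation between replicates, it will be logged as active without further testing.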